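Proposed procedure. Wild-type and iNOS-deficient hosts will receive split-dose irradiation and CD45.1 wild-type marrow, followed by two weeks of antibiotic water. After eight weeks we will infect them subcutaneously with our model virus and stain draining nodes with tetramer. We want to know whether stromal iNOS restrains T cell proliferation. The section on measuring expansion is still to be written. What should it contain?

Comments. The design credits everything an alteration does to one lost function. Functions share machinery, however, and often fail together. A double mutation meant to stop the scaffold protein TKS5 binding lipids also breaks a protein association, so lipids get undue credit for positioning it.

Your altered hosts are meant to lack only a brake on proliferation, but iNOS also affects vessels, which deliver the precursors. Irradiated knockouts can fail to trap lymphocytes in inflamed nodes, even though intact knockouts trap normally. The evidence is sparse and a vascular explanation is untested, but the resulting shortage could suggest, backwards, that iNOS promotes division. Write the section as follows.

1. Include infected and uninfected animals for both chimeras and both unirradiated genotypes.
2. Harvest a fixed set of nodes around day 4, counting total, bystander and specific cells.
3. Confirm that total and bystander counts rise over each group's own uninfected baseline.
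4. Read tetramer counts as expansion only if swelling is comparable, then see whether the chimeras agree with the unirradiated mice.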